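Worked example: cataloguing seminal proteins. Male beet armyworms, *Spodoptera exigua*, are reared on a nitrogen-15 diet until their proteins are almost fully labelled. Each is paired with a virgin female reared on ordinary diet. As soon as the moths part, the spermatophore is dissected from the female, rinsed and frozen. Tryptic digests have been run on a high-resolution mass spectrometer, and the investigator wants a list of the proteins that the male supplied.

Assign each peptide to a sex by its isotope label. Search the spectra for both nitrogen-15 and nitrogen-14 forms, using the enrichment measured in male tissue, and list a protein as male-supplied when confidently identified heavy peptides support it. Keep proteins that occur in both forms, since both sexes may make them. Allow semi-tryptic peptides, because the male's own proteases can cut seminal proteins, and run an unlabelled virgin female tract to check for false heavy matches.

Dissection causes trouble when male and female proteins cannot be told apart. The spermatophore forms amid female secretions, which may survive rinsing and be credited to the male. With unlabelled *S. exigua*, one would therefore remove the female five minutes into copulation and let the male complete the spermatophore outside her.

In this example, only the males ate the heavy diet, and the samples were frozen before the females could appreciably reuse the label. Female proteins are light and identify themselves. The dissected spermatophores are suitable, and the analysis can proceed on the existing runs.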